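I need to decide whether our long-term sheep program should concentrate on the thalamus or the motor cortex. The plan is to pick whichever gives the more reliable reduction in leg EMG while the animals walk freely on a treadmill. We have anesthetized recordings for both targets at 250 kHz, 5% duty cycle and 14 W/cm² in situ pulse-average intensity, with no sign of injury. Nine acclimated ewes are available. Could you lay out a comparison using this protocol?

Settle each ewe's awake dose before you rank the targets. At 14 W/cm², most may respond with head shaking or sudden movement, and your ranking could then reflect which beam path bothers them less. Freedom from injury, a low duty cycle and acclimation do not rule this out.

1. Put all drive levels on one scale. Multiply free-water pulse-average intensity by about 0.26 to estimate the in situ value, and multiply that by 0.05 for the temporal average.
2. Give every awake ewe a trial exposure of around ten seconds. Do this for each beam path, because tolerance at one position may not hold at another.
3. Whenever she reacts, step down and repeat until she is undisturbed. Budget for about 5 W/cm² in situ in many animals and nearer 1.5 in the odd one. These are provisional planning values, and her own response overrides them.
4. Write down a level she accepts on all paths, and use it for both targets and her off-target control. Run these and a no-ultrasound condition in random order, with video so that you can discard unrelated movement.
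5. Collect EMG from both hind legs through baseline, one minute of sonication and several minutes of recovery. Rectify it, average it in 30-second segments, and convert each to percentage change from baseline.
6. Accept a target as effective only if the contralateral leg shows a dip that recovers and is missing from the controls. Reduced doses can still produce this, but expect several percent, with no obvious change in stepping.
7. Subtract each ewe's control change from her change at each target, then compare the targets within animals, reporting the paired difference with its confidence interval.

Choose the target that suppresses consistently at doses the animals accept. Report individual intensities alongside the results, because nine ewes cannot establish that different doses are equivalent.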